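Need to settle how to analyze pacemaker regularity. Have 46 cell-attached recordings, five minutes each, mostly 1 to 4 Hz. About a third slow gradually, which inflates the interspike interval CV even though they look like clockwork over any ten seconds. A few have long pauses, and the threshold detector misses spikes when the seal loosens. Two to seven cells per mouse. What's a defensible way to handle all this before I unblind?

I'll use CV2 as the primary measure, fix spike detection first and account for mouse in the statistics. CV2 compares only neighboring intervals, so gradual slowing barely affects it.

1. I'll redetect spikes after filtering at about 300 to 3,000 Hz, using a template or a threshold near five times the local noise. Intervals near two or three times the local median get checked against the raw trace, since they could be missed spikes or real skipped beats. I'll add only spikes I can see.

2. Exclusions will depend on signal quality alone. I'll drop stretches where spikes merge with noise, never calculate intervals across those gaps, and require at least 100 usable intervals per cell.

3. For each adjacent pair of intervals, CV2 is twice their absolute difference divided by their sum. Each cell gets its median, which resists occasional pauses.

4. Real pauses stay in, since they could be the phenotype. I'll define them as verified silences longer than three times the median of the surrounding 20 intervals and report their frequency. Slowing gets its own measure, the percentage change in rate per minute.

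5. I'll model log CV2 with genotype as a fixed effect and mouse as a random intercept, using Kenward-Roger degrees of freedom, and report the ratio with its 95% confidence interval. If the fit is unstable, I'll use Welch's test on mouse means. The figure will show both cells and mice.

6. My sensitivity checks will be ordinary CV in 20-interval windows, which is easier to compare with published values, and adding firing rate as a covariate, because slower cells tend to be less regular.

Before unblinding, I'll delete 2% and 5% of spikes from a few clean recordings to see how much leftover detection errors could matter. Then I'll freeze the script and exclusion list with a dated copy. Afterward, I'll report how much data each genotype lost.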